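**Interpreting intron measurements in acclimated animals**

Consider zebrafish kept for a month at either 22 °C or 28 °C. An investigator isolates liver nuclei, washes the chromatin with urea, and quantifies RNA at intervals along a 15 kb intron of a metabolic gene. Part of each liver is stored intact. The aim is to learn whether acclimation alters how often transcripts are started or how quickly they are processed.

Three populations contribute to the signal at position x in an intron of length L:

S(x) = F[(L − x)/v + 1/ks + fx/kd]

With initiation rate F, the terms represent transcripts elongating at speed v, completed introns awaiting splicing at rate ks, and lariats degraded 5' to 3' at speed kd. The retained fraction f is 1 in total RNA. Treating chromatin as purely nascent sets f to zero, which washing does not guarantee. When f/kd approaches 1/v, position cancels, and faster splicing lowers the profile evenly, just as reduced initiation does.

The investigator should therefore tile total RNA as well, beginning with the control profile calibrated across amplicons. A decline shows that kd exceeds v. Slower splicing then adds a constant that matters most at the low 3' end, giving a rising treated/control ratio. If the control climbs, a rising ratio instead suggests faster splicing.

Both ratio profiles are then fitted together for chromatin f and the changes in F and ks, with v constrained independently. This requires steady state, unchanged lariat degradation and little termination within the intron, so it does not suit the first hours of cooling. Cancellation is unlikely in typical long mammalian introns, and evidence for retention is indirect. In fish, test whether f = 0 already explains the data.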